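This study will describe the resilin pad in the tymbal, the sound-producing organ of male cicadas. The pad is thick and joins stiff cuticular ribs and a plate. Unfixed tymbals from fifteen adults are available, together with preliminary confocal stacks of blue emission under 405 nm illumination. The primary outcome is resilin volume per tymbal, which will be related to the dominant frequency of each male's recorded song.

Chitinous cuticle emits blue fluorescence when excited at 405 nm, so a blue voxel does not identify resilin. This wavelength is also probably inefficient for resilin itself. Volumes from the preliminary stacks would tend to be inflated, and the primary outcome will instead come from Acridine Orange staining.

**Preparation.** Muscle will be digested for five hours at 37°C in hyaluronidase and trypsin at 0.5 mg/ml, with late sonication, once a spare pad has been shown to withstand this. Collagenase and proteinase K attack resilin and will be avoided. Reference photographs will then be taken under wide-field ultraviolet (352–402 nm excitation, 414–477 nm emission).

**Staining.** Tymbals will be incubated overnight in PBS containing 0.01 mg/ml Acridine Orange and 1% Triton X-100. Calcofluor White is excluded because it overlaps resilin autofluorescence. Ethanol dehydration and methyl salicylate mounting will follow, with stain survival verified on one specimen.

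**Acquisition.** Stained resilin will be excited at 488 nm and detected at 520–580 nm. Cuticle will be excited at 405 nm and detected at 410–465 nm. An unstained tymbal will guide the offset that removes cuticle's weaker contribution to the dye channel. Stacks will use a 10×/0.45 air objective at 2 µm intervals.

**Calculation.** Resilin will be segmented first, from the dye, and blue material outside that mask will count as cuticle. Volume will equal voxel count × pixel area × 2 µm × 1.54, where the last factor approximately corrects for refraction. The relationship with song frequency will be re-estimated across a range of thresholds.

**Validation.** The dye lacks chemical specificity, and its use rests on visual comparisons in froghoppers and planthoppers. Cicada volumes will be accepted only if staining matches the reference photographs. Internal layers will be examined in 300 µm vibratome sections, cut from 8% agarose at the slowest advance and mounted in 50% glycerol with 50 mM Tris, pH 8.4.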